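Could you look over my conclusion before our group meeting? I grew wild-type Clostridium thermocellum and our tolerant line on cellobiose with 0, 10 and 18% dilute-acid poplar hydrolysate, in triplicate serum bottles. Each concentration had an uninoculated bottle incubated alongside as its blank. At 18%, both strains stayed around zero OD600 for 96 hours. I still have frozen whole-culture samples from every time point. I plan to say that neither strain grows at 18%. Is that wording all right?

For now, say "no net OD600 increase; growth unresolved." Both wild-type and tolerant C. thermocellum can make poplar hydrolysate paler, even driving readings negative against a blank like yours. Your zeros could conceal modest growth offset by lost color, although they do not prove it.

Start with the frozen samples. Pellet equal volumes, wash away the liquor, and compare protein at time zero with later points, including uninoculated medium as a control. A rise beyond the scatter among triplicates supports growth. Freezing can break cells, so confirm a negative with fresh cultures.

In that repeat, read every sample against water, spin it, and immediately read its clear supernatant with dilution and path length unchanged. Subtract the second reading from the first to get cell OD. Do this from inoculation onward for every bottle, including the uninoculated ones, since strains may fade the medium unequally and precipitates can mimic cells.

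The size of the fading is poorly known, so check the corrected curves against protein. Also incubate longer, because inhibited cultures can lag for roughly 200 hours.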